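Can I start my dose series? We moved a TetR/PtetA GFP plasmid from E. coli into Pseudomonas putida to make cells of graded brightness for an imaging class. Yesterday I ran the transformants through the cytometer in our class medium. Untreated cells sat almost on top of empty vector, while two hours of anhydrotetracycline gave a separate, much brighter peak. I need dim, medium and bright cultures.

Yes, go ahead and titrate. The worry with this transfer is that an untested E. coli cassette can be almost fully on in P. putida without inducer. Results vary among designs and labs, so each construct needs checking, and your dark uninduced cells and separate induced peak already settle it for yours.

Keep the strain, plasmid, medium and timing the same. Run serial inducer dilutions, including zero, and subtract the empty-vector median from each reading. Pick three well-separated levels and confirm them on the class microscope.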